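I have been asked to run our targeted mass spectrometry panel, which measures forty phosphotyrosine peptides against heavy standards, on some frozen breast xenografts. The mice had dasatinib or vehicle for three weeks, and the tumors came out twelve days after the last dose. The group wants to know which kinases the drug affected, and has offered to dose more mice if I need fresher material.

I'll run these first. Dasatinib leaves plasma within hours, but after weeks of dosing, tumor phosphorylation can stay low for one to three weeks. So I expect decreases in Src family kinases, their substrates, DDR1 and ephrin receptors, even if tumors regrew or RNA sequencing shows nothing shared. I'll normalize to the standards and protein input, since centering on the panel could erase a broad drop, then calculate log2(treated / mean vehicle) within each model. Evidence on duration is thin, so my own ratios must show how much remains at day twelve.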